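To learn which assemblies of the protein p53 carry DNA, biochemists fix them mildly and sort them by size on a cold detergent gel. The fixative reacts poorly with duplex DNA, yet labelled DNA stays aboard, by an unknown means.

To catalogue one cell type's proteins, histologists tag them with biotin and check some sections with an avidin-based black stain. Those sections seem spoiled for protein capture, but give profiles like unstained ones, probably because hot detergent unfolds the avidin. In each method, information outlives a step expected to remove it.

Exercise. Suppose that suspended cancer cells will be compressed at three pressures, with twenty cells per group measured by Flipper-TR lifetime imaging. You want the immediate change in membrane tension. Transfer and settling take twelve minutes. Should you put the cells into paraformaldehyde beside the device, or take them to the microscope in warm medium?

Solution. The case for warm medium rests on another presumed erasure. Fixation corresponds to the gel or the stain, and the lifetime difference to the label that remains readable. Unlike those labels, however, this difference fades by itself in living cells. After about ten minutes it can be gone, so all three pressures could appear harmless.

Choose prompt fixation. Cells stained alive and fixed while perturbed still read higher, although the evidence comes from one line. Load 1 µM probe for 40 minutes at 37 °C. About a minute after compression, give 4% paraformaldehyde for 15 minutes, rinse twice and settle on poly-L-lysine. Compare with identically fixed resting cells. Also fix cells in full- and half-strength PBS, and require the swollen group to read higher before interpreting any null.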